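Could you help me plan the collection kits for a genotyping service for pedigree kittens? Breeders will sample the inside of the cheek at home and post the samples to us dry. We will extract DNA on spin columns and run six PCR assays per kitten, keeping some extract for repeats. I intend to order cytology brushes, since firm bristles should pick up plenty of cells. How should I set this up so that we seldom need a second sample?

Before ordering in bulk, test a small flocked swab against your brush, with the swab as your first candidate. Firm bristles do not guarantee more DNA. On the healthy conjunctiva of anaesthetised cats, one small, soft swab, the Copan FLOQSwab, gives about five to six times as much host DNA on average as a cervical cytology brush. Your tissue, collectors and extraction are different, so the ranking for kitten cheeks needs its own check.

1. Recruit 8 to 10 healthy kittens of the age you will normally test, and have their breeders do the sampling.
2. Toss a coin for each kitten to decide which cheek gets the swab. Use the brush on the other cheek.
3. Specify the same number of strokes and the same contact time for both devices. Ask the breeders to note how easily each is handled and tolerated.
4. Have both samples dried and posted together, just as customers' samples will be.
5. Put them through your usual column extraction and elute in equal volumes.
6. Run equal volumes of extract in a qPCR for a single-copy feline gene, such as albumin.
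7. For each kitten, subtract the swab's cycle threshold (Ct) from the brush's, then average the differences. A positive value favours the swab. With efficient amplification, the yield ratio is about 2 raised to that difference, so 2.5 cycles means five to six times more DNA.

Keep the comparison within each kitten, because variation between animals can swamp the effect of the device. A check of this size can expose a gap of around 2.5 cycles, though it will miss a slight one.

If the swab's Ct values are clearly lower, put swabs in the kits. If the brush clearly yields more and the kittens tolerate it, order brushes. Otherwise, buy whichever is easier for the breeders and gentler on the kittens.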